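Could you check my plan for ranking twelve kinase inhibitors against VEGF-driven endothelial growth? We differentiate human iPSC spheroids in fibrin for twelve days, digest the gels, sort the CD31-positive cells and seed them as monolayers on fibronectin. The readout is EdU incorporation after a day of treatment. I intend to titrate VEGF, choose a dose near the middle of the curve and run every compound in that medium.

Your plan is sound. One medium becomes misleading when compounds are applied to intact, differentiating spheroids. Those mixed cultures can build networks without added VEGF or FGF2, so supplements mainly change how vessels form, and screening needs both conditions. Your compounds will meet sorted endothelial cells in a monolayer, with no mural neighbors and no spheroid in which to assemble. An ordinary titration suits that assay.

1. Rest the cells in a low-factor medium that keeps them attached and viable.
2. Test zero VEGF and a dilution series up to about 100 ng/mL, holding everything else constant.
3. Fit the EdU-positive fraction against dose. Choose a concentration near half-maximal, or somewhat higher if you need better separation from baseline.
4. Run each inhibitor as a dilution series at that concentration, with stimulated and unstimulated vehicle wells on every plate.
5. Calculate fractional inhibition as (stimulated − treated)/(stimulated − unstimulated), and rank the fitted IC50 values.

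Check viability alongside EdU, and repeat with cells from independent differentiations.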